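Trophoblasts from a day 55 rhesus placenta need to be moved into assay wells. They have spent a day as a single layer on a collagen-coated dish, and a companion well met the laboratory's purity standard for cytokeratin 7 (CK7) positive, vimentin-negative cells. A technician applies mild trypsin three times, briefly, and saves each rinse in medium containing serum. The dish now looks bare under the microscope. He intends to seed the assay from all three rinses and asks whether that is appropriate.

**1. Why does the order of trypsin harvests sometimes matter for these cells?**

It matters during their initial isolation from pieces of early-gestation rhesus villi. Under mild conditions, the opening three digests can be poor in cells and rich in an unidentified population expressing both CK7 and vimentin. The fourth through eighth can supply a much larger and cleaner harvest. One possible explanation is that the enzyme must clear surface material before reaching the cytotrophoblasts beneath, although that has not been tested. Someone starting from villi should therefore keep the opening digests apart and continue collecting.

**2. Which detail decides the technician's case?**

He is lifting an already purified monolayer. There are no tissue fragments from which a different population could emerge over hours, and all three rinses come from the same checked culture. The bare dish confirms that detachment is finished. Combining the rinses is correct. Leaving out the first ones would waste good trophoblasts, and prolonged exposure to trypsin would only risk damaging them.

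**3. What should he do from here?**

He should complete a normal transfer. First, he makes sure that the rinses contain about 10% serum and combines them in one tube. Next, he pellets the cells gently, removes the liquid and resuspends them in warm culture medium. He then counts a sample with a viability dye. The volume needed for each well equals the desired number of live cells divided by the live-cell concentration. He dispenses that volume into collagen-coated wells, tops up the medium and returns the plate to 37 °C.

The following day, he checks attachment and stains a spare well for both markers and nuclei. He scores 100–200 cells per field and calculates 100 × CK7-positive, vimentin-negative cells / total nuclei. If this routine check gives 90% or more, the assay can proceed.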